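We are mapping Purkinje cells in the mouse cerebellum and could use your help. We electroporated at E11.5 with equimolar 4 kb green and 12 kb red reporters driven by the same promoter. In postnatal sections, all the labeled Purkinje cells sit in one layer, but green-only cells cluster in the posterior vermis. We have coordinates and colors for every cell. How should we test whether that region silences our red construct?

Repeat the electroporation with reporters matched in length and supercoiling before pursuing silencing. Equal molarity does not give equal reach. Tissue appears to sieve DNA, letting small, supercoiled plasmids travel farther from the ventricle. In cortex, this biases the large plasmid toward later-born, superficial neurons while the small one also marks earlier-born, deeper ones, the reverse of what dilution predicts. Purkinje cells form a monolayer, so the difference shows up by territory. The posterior vermis has a thicker progenitor zone, where more cells could receive only the fast plasmid.

Pad green to 12 kb and leave red unchanged. Check both uncut on a gel, keep them cold, and inject 1.5 µg/µL each. Separately, swap the fluorophores in the original pair to test brightness. Within each animal, compare the single-color fraction in posterior vermis with that elsewhere, treating animals as replicates.

If delivery is responsible, the cluster should fade with matching and follow the small plasmid after swapping. Penetration has only been inferred from expression, so revisit silencing if the cluster survives matching.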